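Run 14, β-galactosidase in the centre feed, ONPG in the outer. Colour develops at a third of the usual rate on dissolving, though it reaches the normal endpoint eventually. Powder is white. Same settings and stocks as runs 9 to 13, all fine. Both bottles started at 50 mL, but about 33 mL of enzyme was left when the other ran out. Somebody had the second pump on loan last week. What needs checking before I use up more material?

Check the enzyme pump. It delivered 17 mL against 50 mL, which matches your one-third rate, and the white powder and normal endpoint suggest the chemistry is fine.

Most likely the borrower changed the flow rate, units, or tubing or syringe size setting. Restore those, then pump water through both lines for five minutes and weigh the output, since the display can look right while delivery is wrong. If it's still low, disconnect the nozzle and repeat. Recovery points to a blocked centre channel that needs flushing, while no change suggests a loose clamp, wrong or worn tubing, or a leak.

Once the flows match within about 5%, rerun at your usual settings. Mark both bottles and check that the levels fall together over the first few minutes.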